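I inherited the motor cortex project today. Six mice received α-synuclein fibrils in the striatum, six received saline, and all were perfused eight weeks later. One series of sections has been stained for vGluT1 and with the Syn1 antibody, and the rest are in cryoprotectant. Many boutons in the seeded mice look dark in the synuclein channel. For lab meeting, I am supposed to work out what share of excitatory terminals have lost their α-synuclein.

Before I count dark boutons, I need to know what darkness means. Syn1 binds residues 91–99, at the edge of the fibril core, so aggregated protein could be present but invisible to it. I need a second antibody that binds far away, such as Syn9027 against residues 130–140.

I'll take two adjacent series from all twelve mice and stain each for vGluT1 plus one antibody. A third gets pSer129, which could otherwise compete at the C-terminus. I'll outline boutons on vGluT1 alone, check their density, and average background-subtracted synuclein intensity per mouse. For each antibody, percent loss is 100 × (1 − seeded mean / saline mean).

The share I was asked for is the fragile number, since modest dimming can push many boutons under a cutoff. I'll fix each cutoff from that antibody's negative control, check that both label similar fractions in saline mice, and then try other cutoffs.

My slide will lead with both intensity losses. If both decline, depletion is supported. Extra loss with Syn1 alone gets labeled possible masking, since this cannot prove the cause.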